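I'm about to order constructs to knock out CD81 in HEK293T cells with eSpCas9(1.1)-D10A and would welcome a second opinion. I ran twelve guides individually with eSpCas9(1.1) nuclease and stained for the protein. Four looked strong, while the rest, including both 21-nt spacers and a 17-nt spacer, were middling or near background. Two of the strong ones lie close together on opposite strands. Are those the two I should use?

Keep all twelve guides and screen pairs directly with your nickase. Weak nuclease guides, even extended or truncated ones, can make good partners, so your shortlist could miss the best pair. Test every opposite-strand, PAM-out pair within roughly 100 bp in three independent transfections, with non-targeting and single-guide controls at equal total DNA. Rank by (day 10 knockout fraction − background) / day 3 transfected fraction. Drop a guide only when all its pairs clearly lose. Rescue is documented at few targets and isn't guaranteed, so let your favored pair compete too, provided it is PAM-out.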